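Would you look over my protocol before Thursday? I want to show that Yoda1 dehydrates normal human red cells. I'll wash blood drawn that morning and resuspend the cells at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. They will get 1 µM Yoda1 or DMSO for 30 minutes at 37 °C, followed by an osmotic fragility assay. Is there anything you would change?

Your cells are fresh and will meet the drug in saline with 2 mM calcium, which makes 30 minutes the right incubation. Under those conditions, 1 µM Yoda1 dehydrates them within that time.

Timing becomes a problem when cells are precultured and treated in RPMI with Albumax. There, the same dose needs about 6 hours to give detectable dehydration, and you would want 6- and 24-hour samples. Your cells never enter that medium, so you can follow the ordinary procedure.

1. Spin the blood, remove the plasma and buffy coat, and wash the red cells three times. Resuspend them in your buffer at 2.5% haematocrit.

2. Prepare a series of lysis solutions running from isotonic saline down to water, with closely spaced steps across the steep part of the curve. Have these ready before dosing.

3. Divide the suspension into paired tubes. Add Yoda1 to 1 µM in one and the same amount of DMSO to the other, mix gently, and incubate for 30 minutes at 37 °C.

4. Transfer equal aliquots into the lysis series, keeping exposure time and temperature identical for both treatments.

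5. Pellet the surviving cells and read supernatant haemoglobin at 540 nm. Subtract the isotonic reading from each value, divide by the water reading minus the isotonic reading, and multiply by 100 to obtain percentage lysis.

6. Plot lysis against tonicity and find the 50% point for each curve. Dehydrated cells can take up more water before bursting, so expect the Yoda1 curve to lie at lower tonicity. Repeat with independent blood samples, comparing each with its own vehicle tube.

If the curves overlap, check the Yoda1 stock and assay solutions, because these conditions should give a shift. Go ahead on Thursday with the 30-minute protocol as written.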